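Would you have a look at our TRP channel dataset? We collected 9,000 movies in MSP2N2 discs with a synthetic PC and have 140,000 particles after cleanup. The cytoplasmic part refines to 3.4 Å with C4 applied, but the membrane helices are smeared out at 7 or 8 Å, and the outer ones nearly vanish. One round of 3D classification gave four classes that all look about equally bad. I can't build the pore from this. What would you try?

My best bet is that the cytoplasmic domain dominates the alignment while the membrane domain moves relative to it or breaks C4. I'd reprocess before collecting more.

1. Run non-uniform refinement in both C1 and C4, since it handles disordered disc density well. Check that you have plenty of side views, and collect at a 30° tilt if not.
2. Subtract the cytoplasmic domain and locally refine the membrane region with a soft mask and searches limited to about 5 to 10°. Try without subtraction too. Sharper helices point to movement between domains.
3. Classify with that mask and no alignment, using 4 to 8 classes and T values of 10 to 40 in RELION. Ordinary classification often just sorts discs. A good class of 20,000 particles can be enough.
4. Try symmetry relaxation to look for C2 states. Then expand in C4 and classify one subunit's helices, using only local refinement afterward. Improvement here means the subunits differ.

If nothing sharpens within two weeks, the helices are probably mobile in pure PC. Remake the discs with soy polar lipids or a PC/PE/PG mix, adding cholesterol or PIP2 as your subtype requires, plus an antagonist if available. MSP1E3D1 may reduce movement if the channel fits, and GDN with CHS is a good fallback. Compare small datasets for distinct helices in 2D side views first.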